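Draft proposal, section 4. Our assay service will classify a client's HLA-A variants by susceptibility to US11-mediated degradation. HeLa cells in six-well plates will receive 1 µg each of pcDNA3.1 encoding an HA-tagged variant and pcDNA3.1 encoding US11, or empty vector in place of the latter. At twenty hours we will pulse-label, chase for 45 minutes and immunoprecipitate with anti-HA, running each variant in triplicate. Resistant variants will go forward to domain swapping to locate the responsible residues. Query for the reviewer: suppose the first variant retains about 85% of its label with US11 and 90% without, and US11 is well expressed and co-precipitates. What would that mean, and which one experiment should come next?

The difference between 85% and 90% is too small to interpret, so the issue is whether a susceptible heavy chain would have disappeared under these conditions. Plasmids delivered together mostly enter the same cells, and co-precipitation supports the two proteins meeting, so separate transfected populations are an unlikely explanation.

By twenty hours, however, those cells are making heavy chain from many copies of a strong CMV promoter. Each labelled chain enters the ER and may bind US11, but its destruction then requires Derlin-1, TMEM129, p97 and the proteasome, none of which you have increased. If synthesis outruns that machinery, most of the label simply waits in the ER, some of it bound to US11. Abundant US11 and good co-precipitation would look just the same for an overloaded pathway as for a variant that binds but resists extraction.

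The 45-minute chase should be adequate, since US11 normally acts within minutes. Degradation during the pulse could leave a stable remainder that looks resistant, but your existing time-zero bands would show that as reduced label with US11. At immunoprecipitation, anti-HA recovers chains regardless of folding, so conformational selection is little concern. The tag could matter if it sits on the cytosolic tail, which contributes to degradation, and an identically tagged susceptible allele would expose that problem too.

Nothing in the present design shows that these cells can degrade this load of any HLA-A. Triplicates would reproduce saturation faithfully, and domain swaps could then map differences in expression. The informative comparison lowers substrate while holding US11 constant, with resistance meaning that the variant persists while a susceptible allele disappears.

Treat the variant as unclassified and hold the domain swaps. Saturation is a serious risk, though unproven, and I am confident this result cannot establish resistance. Next, repeat the pulse-chase with HLA plasmid reduced to about 0.1 µg, keeping US11 and total DNA constant, and run identically tagged HLA-A2 alongside as the susceptible control.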